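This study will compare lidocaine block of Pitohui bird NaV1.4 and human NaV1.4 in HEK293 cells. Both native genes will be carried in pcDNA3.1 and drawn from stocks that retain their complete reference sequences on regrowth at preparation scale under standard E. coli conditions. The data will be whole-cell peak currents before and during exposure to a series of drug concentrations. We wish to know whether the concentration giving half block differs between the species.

Both constructs will be used as they are. Recoding for maximum divergence would be considered for a gene that rearranged even in a strain for unstable DNA at 30 °C. It stabilizes poison frog NaV1.4 genes, which recombine in this vector despite routine codon optimization. Our stocks remain correct after ordinary regrowth at working scale, so that concern does not apply.

Each channel will be co-transfected with EGFP, and mock-transfected cells will define background current. Holding potential, pulse frequency and temperature will be identical between groups, because they affect lidocaine block. Limits for leak, series resistance and rundown will be fixed before recording.

For each cell, peak current in drug will be divided by its baseline value. We will fit the remaining fraction as 1/(1 + (C/IC50)^h), where C is concentration, IC50 is the concentration giving half block and h is the Hill coefficient. Log IC50 will be compared between species, allowing for variation among transfections. We will report the IC50 ratio with its 95% confidence interval and proceed without gene synthesis.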